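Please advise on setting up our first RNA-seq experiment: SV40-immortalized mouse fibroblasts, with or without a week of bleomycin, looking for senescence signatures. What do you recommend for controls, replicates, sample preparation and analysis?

I'd run four independent replicates each of vehicle and bleomycin, started on different days. Pilot the dose first, around 1 to 10 µg/mL, choosing one that leaves cells attached but mostly EdU negative. Large T inhibits p53 and Rb, so arrest may be incomplete and the signature atypical, although p53 is still present and heavy, sustained damage can induce its targets.

Split controls as needed so they are about 70% confluent at harvest. If you can, add a 24-hour treatment and a group harvested five to seven days after washout, to separate acute damage from lasting senescence. Irradiated primary fibroblasts make a good positive control. Run EdU and SA-beta-gal on sister wells, and test for mycoplasma.

Change the medium 24 hours before harvest, lyse directly on the plate, and column purify with DNase. Aim for 500 ng with a RIN above 8, seeding extra treated wells to cover losses. Prepare stranded poly(A) libraries in one batch and sequence 25 to 30 million read pairs each.

Quantify with Salmon, inspect the PCA, and use DESeq2 with replicate as a blocking factor and a 5% FDR. Then run GSEA with SenMayo and the Hallmark p53, E2F and inflammatory sets. Look for Cdkn1a and Il6 rising as Lmnb1 and Mki67 fall, but don't rely on p16, which is often already high with large T. Before blaming a missing signature on p53 inhibition, check the p53 set, including Mdm2 and Gdf15, since Cdkn1a alone can rise without p53.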